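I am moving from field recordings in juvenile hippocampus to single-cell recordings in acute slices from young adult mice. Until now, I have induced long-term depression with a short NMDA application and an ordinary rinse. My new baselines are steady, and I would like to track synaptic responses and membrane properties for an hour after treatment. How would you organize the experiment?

Nothing in your protocol actively stops NMDA receptor activation. In these older slices, even 20 µM for three minutes can depolarize some cells permanently when you merely rinse, and excluding them may bias your results.

Use that dose, but chase it immediately with five minutes of 100 µM APV before returning to ACSF. Keep 1.3 mM Mg²⁺ and 1 mM ascorbate present throughout. Depression survives provided APV arrives only as induction ends. Give parallel controls the chase alone.

Support for this precaution is qualitative, so check how many of your first cells repolarize.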